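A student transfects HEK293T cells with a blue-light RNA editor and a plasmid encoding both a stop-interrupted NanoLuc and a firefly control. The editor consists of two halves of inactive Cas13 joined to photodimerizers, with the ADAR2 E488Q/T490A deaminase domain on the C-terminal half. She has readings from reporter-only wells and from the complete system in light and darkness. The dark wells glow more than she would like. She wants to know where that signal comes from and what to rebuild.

A hasty reading would assign the dark glow to reassembled Cas13 or guide annealing, and would prompt a rebuild that leaves most of it in place. Light controls where the deaminase goes, while the enzyme remains active throughout. The right comparison follows from adding each source of signal in turn.

1. Divide NanoLuc by firefly, and match expression across all wells containing deaminase. Reporter alone gives a baseline b, so R = b.
2. Add the deaminase-bearing half without guide. Overexpressed hyperactive enzyme can edit the stop, presumably within the transcript's own folds. Calling this contribution e gives A = b + e.
3. Add the targeting guide, which can form an editable duplex. This gives G = b + e + g.
4. Add the other half in darkness. Spontaneous reassembly gives D = b + e + g + s.
5. Illuminate the complete system to obtain L.

Subtraction yields e = A−R, g = G−A and s = D−G. These are approximate because components interact. Her existing wells reveal only their sum, so she needs A and G. She should also repeat G with a non-targeting guide, and A with an unrelated fusion partner to check that Cas13 is dispensable.

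The fraction (A−R)/(D−R) estimates the leak that would survive even a perfect guide and split. Expect it to be large and g to be small. In that case, she should compare wild-type and hyperactive deaminases, remembering that E488Q/T490A tends to raise both L and D. She should choose the best L/D with enough editing, since L/R hides the leak. Substantial g would instead justify new guides, and substantial s a new split or dimerizer.

She can then tile spacers and mismatch positions under both conditions, retaining long spacers because they may edit better. Sequenced RT-PCR products confirm editing as the guanosine peak divided by the summed adenosine and guanosine peaks. The expected ranking rests on transient overexpression with one reporter, so endogenous targets need their own measurements.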